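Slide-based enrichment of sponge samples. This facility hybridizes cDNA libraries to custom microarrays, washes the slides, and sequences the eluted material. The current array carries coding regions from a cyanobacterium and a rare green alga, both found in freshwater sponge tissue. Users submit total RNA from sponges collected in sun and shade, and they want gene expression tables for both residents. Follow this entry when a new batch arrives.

1. Make the algal library from poly(A)-selected RNA before hybridizing. This should leave about half of algal-mapped reads countable. Otherwise, multimapping rRNA can survive enrichment, leaving 20-30%, with the rarest targets doing worst.
2. Reserve unselected RNA for the cyanobacterium, whose messages lack stable tails. It may reach 90% coding, but that does not validate the slide for algae.
3. Test the sponge with the least alga before booking the run, since experience elsewhere is inconsistent. Include multimappers when tallying rRNA, and set depth from the observed coding yield.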